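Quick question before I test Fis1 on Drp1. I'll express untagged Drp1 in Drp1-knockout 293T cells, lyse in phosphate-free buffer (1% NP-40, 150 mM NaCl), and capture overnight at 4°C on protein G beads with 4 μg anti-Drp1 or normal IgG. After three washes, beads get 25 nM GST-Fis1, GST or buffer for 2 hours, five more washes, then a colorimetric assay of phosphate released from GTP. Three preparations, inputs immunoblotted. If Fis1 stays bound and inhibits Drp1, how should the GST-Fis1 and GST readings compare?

The GST-Fis1 beads should release less phosphate than the GST beads, so they should give the lower colour reading. GST should sit close to buffer alone, and the normal IgG beads should be near background.

The signal comes from GTP hydrolysis by the captured Drp1. If you split each preparation across the three treatments, they start with the same amount of enzyme, and any Fis1 that stays bound and inhibits will slow phosphate release. Spontaneous GTP breakdown and stray enzymes stuck to the beads should contribute about equally to each, so they won't reverse the comparison.

I did wonder whether 25 nM is enough Fis1 to affect a visible share of the Drp1. Assuming a 0.5 to 1 ml incubation, you are supplying roughly 12 to 25 pmol. Your 4 µg of antibody is about 27 pmol, and immunoprecipitations usually fill only a fraction of the available sites, so I would roughly expect a few pmol to perhaps ten of Drp1. Those amounts are comparable or in Fis1's favour. Given that it stays bound through the washes, as you suppose, there should be enough for a measurable drop, though it need not reach background.

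Subtract the matching IgG reading, take your measurements while phosphate release is still linear with time, and express GST-Fis1 relative to GST within each of the three preparations. Inhibition will show as a ratio consistently below one.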